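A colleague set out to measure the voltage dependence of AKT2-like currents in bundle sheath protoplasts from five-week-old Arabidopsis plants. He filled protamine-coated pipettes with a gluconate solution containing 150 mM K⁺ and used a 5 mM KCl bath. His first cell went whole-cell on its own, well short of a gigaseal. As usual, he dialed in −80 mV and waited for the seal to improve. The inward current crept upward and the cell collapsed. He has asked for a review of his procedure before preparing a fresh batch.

The first thing to change is the wait at −80 mV. It looks gentle because it lies near the K⁺ equilibrium potential. However, when these protoplasts break in without a gigaseal, negative holding often leads to just this kind of rising current and cell loss, so fresh cells may fare no better.

He should touch the next cell with the command already at 0 mV and leave it there. The current usually shrinks and steadies within ten minutes, whereas continued inward growth signals failure. He should then test input resistance and access with small steps, as a quiet baseline near zero does not prove a good seal.

His one-second test pulses can still reach −160 mV, provided each sweep is followed by 20–30 seconds back at 0 mV. Roughly two-thirds or more of the gated conductance may remain active there. He should therefore close the channels with positive steps and fit the background, since ordinary leak subtraction would discard real current.

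This practice reflects one laboratory's experience, and its mechanism is unknown. If he needs a negative hold, he should first compare drift and survival in pilot cells.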